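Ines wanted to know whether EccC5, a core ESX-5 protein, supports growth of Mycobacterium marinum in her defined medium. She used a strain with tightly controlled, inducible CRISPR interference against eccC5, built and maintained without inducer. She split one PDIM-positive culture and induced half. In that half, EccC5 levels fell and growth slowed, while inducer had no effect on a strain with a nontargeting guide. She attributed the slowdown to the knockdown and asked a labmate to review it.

Her reading is sound. Hidden envelope defects are a concern when an ESX-5 mutant has been isolated without a normally essential gene, because that favors leaky cells, including ones that still make PDIM. Such stocks need ampicillin testing alongside their parent and complement. Ines's strain, however, kept the gene active until the experiment began, so it never passed through that selection. Both flasks also came from one culture and share its background. With the inducer control in hand, she can replicate the growth curves and report the knockdown phenotype as planned.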